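Can a label change what it reports? In yeast, a tagged fragment used to follow clumps of the protein Sup35 can erase the size difference between normal and mutant clumps, possibly by attracting the machinery that breaks them up.

In squid, symbiotic bacteria rich in a certain signalling molecule normally gather in large aggregates. Given a fluorescent sensor for that molecule, they can form small, loose groups, possibly because they make so much reporter. Both tools alter the living process being observed.

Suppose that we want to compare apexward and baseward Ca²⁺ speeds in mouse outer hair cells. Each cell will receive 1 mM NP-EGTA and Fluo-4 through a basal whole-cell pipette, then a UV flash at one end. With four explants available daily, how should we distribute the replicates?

Replication cannot remove a disturbance that the probe introduces into every cell. Like the fragment and sensor, the cage is active: it chelates Ca²⁺. The pipette washes out native buffers and continually replenishes it, probably forming a basal sink. Spread can slow threefold, and more cells would merely make a false twofold preference for the apex look convincing.

Spend the replicates on intact, unpatched cells, even though their internal concentrations will be unknown. Load NP-EGTA AM and Fluo-4 AM, each at 20 µM, with 250 µM sulfinpyrazone for 40 minutes at 37°C. Stagger the explants so that each is imaged immediately after rinsing. Include both directions in every loading batch, and compare responses of similar amplitude.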